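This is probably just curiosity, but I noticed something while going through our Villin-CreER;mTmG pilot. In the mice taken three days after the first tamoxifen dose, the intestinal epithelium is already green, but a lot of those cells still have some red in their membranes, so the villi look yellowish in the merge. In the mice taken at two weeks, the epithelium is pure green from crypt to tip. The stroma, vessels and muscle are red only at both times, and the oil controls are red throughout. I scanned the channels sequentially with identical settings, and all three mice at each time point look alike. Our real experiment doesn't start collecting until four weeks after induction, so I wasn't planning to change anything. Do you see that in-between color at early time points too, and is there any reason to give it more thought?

That in-between color is normal for mTmG at three days, and you don't need to change anything. Recombination removes the tdTomato gene, but the protein already in the membrane lingers while GFP builds up, so the cells briefly carry both. Villus cells show it most because they no longer divide to dilute it, and they're shed within about three to five days.

Pure green from crypt to tip at two weeks tells you that the stem cells recombined efficiently, while the red stroma and oil controls show good specificity and no apparent leak. Collecting at four weeks puts you well past the overlap.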